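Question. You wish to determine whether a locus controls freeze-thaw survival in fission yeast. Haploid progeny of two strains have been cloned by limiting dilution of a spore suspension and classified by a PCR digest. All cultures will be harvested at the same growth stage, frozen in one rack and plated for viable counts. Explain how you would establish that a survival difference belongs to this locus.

Model answer. Growth stage strongly affects survival, but it is matched here. The unproven step is treating a diluted culture with one marker result as one genotype. Wherever founders can travel together, a culture may be mixed, and a test sampling little sequence may overlook both this and unrelated changes.

Spores that stick together could put hardy cells into a culture classified as fragile. Its survival would be overestimated and the locus's effect understated.

This is only a suspicion for yeast. However, influenza reassortants obtained by dilution and typed by digestion can have both parental versions of a segment, visible on conventional sequencing and probably due to multiple founders. They frequently differ from their parents' sequences as well.

I would therefore sequence the tested cultures beside both parents, looking in the raw data for two alleles at several sites and for new mutations. I would restreak, then genotype and freeze several single-colony subclones of each. Since subclones share their founder's background, I would require survival to follow the locus in verified progeny of independent crosses.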